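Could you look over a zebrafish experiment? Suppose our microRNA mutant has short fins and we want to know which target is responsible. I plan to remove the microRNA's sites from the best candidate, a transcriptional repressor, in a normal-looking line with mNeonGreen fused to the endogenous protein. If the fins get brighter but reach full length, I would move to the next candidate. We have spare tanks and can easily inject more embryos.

You would be rejecting the candidate on the behaviour of its mNeonGreen fusion. In worms, LIN-28 with C-terminal GFP supports normal development yet conceals the defect caused by deleting its microRNA sites. My bet is that GFP takes the edge off the protein, and I would want to check your fusion for similar masking.

Make the same deletion in untagged fish, and raise both mutants beside both parental lines. Measure fin length blind, drawing your conclusion from the untagged pair. For expression, divide the tagged mutant's fluorescence by its parent's in the same cell type at the same stage. Confirm by RT-qPCR that the transcript responds similarly in the two backgrounds.

Also compare a gene that the repressor directly controls between the parents. A rise in the tagged line deserves attention even if it falls well short of doubling.

Short fins in the untagged mutant would implicate this target, however normal the green fish look. Keep the candidate on your list until you have measured those fins.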